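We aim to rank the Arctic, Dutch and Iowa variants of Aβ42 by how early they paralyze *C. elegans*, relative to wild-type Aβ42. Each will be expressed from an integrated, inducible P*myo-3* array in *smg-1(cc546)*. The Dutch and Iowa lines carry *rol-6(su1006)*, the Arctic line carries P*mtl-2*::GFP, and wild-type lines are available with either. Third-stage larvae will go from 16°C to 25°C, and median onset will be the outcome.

Each variant will be compared only with lines that share its marker. Dutch and Iowa will run beside the wild-type Roller, and Arctic beside the wild-type GFP line, in repeated assays. Rollers paralyze later than GFP strains with an identical construct, an observation that still awaits formal testing. A pooled ranking could therefore understate the toxicity of Dutch and Iowa.

Total Aβ will be measured 24 hours after upshift by immunoblotting 20 μg per lane with 6E10. Whole-lane signal will be normalized to total protein. Comparisons with unequal signals will be reported as confounded. Similar signals will count against an expression difference at that time, without ruling out slower induction.

To place all three variants on one scale, we will build an Arctic Roller line and check its expression in the same way. The key contrast will then be repeated in an independent GFP pair to see whether its direction holds. We will assign ranks only where differences recur between lines with a common marker and similar Aβ levels.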